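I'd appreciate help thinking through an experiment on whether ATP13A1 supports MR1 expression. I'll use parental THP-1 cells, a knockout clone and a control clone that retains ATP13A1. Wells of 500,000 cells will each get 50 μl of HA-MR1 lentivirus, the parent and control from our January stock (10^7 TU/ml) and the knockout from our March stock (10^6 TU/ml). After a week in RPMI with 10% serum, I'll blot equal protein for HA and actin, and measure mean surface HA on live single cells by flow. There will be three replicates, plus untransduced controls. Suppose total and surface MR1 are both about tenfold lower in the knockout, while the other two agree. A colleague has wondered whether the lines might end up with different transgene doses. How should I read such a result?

A lentivirus delivers its transgene as integrated copies, and the average number per cell depends on the transducing units added per cell. Without selection, both a lysate and a mean over all live cells include the cells that received nothing, so both signals scale roughly with that average.

Your 50 μl of January stock contains 500,000 TU, giving the parent and control a multiplicity of infection of 1. The same volume of March stock contains 50,000 TU, giving the knockout a multiplicity of 0.1. If those titres apply to THP-1 cells, roughly 63% of parent and control cells will be transduced, some more than once, against roughly 10% of knockout cells. The knockout will carry about a tenth as many copies per cell, even if all three lines take up virus equally well.

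Your colleague is therefore right. A tenfold drop in total and surface HA-MR1 is just what you would expect if ATP13A1 did nothing, so it would not show that ATP13A1 supports MR1 expression. The parent and control agree because they received the same dose. Actin corrects only for loading, untransduced cells define only background, and replicates repeat the same imbalance. The flow histograms would probably reveal the problem as a much smaller HA-positive population in the knockout.

Transduce all three lines from one stock at the same multiplicity. If you must use both stocks, titre them side by side on THP-1 cells; on the present figures, 5 μl of January stock matches 50 μl of March stock. Since clones can also differ in susceptibility, confirm similar integrated copy numbers by qPCR or digital PCR, or use a vector with an independent fluorescent marker and compare cells at matched marker levels. If MR1 is still lower at equal dose, and re-expressing ATP13A1 restores it, you can attribute the loss to ATP13A1.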